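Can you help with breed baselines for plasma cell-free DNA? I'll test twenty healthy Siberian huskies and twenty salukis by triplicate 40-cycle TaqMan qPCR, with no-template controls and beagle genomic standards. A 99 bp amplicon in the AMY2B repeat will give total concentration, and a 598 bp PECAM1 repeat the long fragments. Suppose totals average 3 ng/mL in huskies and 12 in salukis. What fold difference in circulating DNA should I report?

Your qPCR counts AMY2B copies and converts them to DNA mass using the beagle standard. That conversion only holds if each dog carries about as many copies per genome as the beagle, and these breeds are a particularly poor pair for that assumption. AMY2B is the amylase gene whose expansion accompanied starch-rich diets. Huskies typically carry few copies, whereas salukis typically carry several times as many, with considerable variation between individuals. That difference has the right direction and roughly the right size to produce your entire fourfold gap from identical plasma DNA concentrations. Triplicates and no-template controls cannot reveal it, and it would also make the PECAM1-to-AMY2B ratio suggest more fragmented DNA in salukis.

Re-assay the extracts with a short amplicon in a validated single-copy locus, or measure each dog's AMY2B copy number in cellular DNA by digital PCR and correct against that of the standard. You should not report a fold difference in circulating DNA yet, because all you have measured is fourfold more AMY2B copies per millilitre.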